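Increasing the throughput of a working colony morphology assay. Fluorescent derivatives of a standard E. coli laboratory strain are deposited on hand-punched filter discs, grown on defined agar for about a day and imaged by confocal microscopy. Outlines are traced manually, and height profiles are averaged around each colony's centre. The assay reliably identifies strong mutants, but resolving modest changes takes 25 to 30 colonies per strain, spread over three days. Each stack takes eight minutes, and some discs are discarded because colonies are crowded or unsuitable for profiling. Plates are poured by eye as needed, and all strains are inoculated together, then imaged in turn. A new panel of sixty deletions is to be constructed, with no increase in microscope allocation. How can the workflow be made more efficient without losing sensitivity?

I would reduce variation first, since lowering the standard deviation by 30% roughly halves the colonies needed.

1. Before constructing the panel, compare your parent, if motile, with a ΔfliC derivative. E. coli can swim on filters even over hard agar, making colonies lopsided and variable. If ΔfliC profiles are more reproducible, build all sixty in that background, unless flagella matter to your question.
2. Pour a fixed volume, such as 25 mL per 90 mm dish, and standardise drying.
3. Stagger inoculations to match imaging age, and randomise strain order. Thirty stacks currently span four hours of growth.
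4. Use precut discs, seed sparsely and preselect colonies under a dissecting microscope using fixed criteria.
5. Try doubling the z step and reducing averaging, or take two perpendicular xz scans for symmetrical colonies.
6. Automate outlines and profiles in Fiji.
7. Screen about four colonies per strain on each of three days, alongside the parent, treating day as a block. Give promising and borderline strains full replication.

While constructing the deletions, validate this on a known subtle mutant, keeping only shortcuts that still detect it.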